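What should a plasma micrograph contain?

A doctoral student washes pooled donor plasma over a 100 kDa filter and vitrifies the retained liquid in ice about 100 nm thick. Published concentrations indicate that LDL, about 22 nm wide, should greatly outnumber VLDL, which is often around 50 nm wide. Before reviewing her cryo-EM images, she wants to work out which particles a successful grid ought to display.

An image sums everything along the beam, so overlapping molecules number roughly concentration × footprint × thickness. For undiluted plasma, 0.00036 albumins/nm³ × 380 nm² × 100 nm gives about fourteen per LDL. Filtration removes only some albumin and keeps larger proteins, so clutter persists. Thicker VLDL rises above it while LDL blends in.

She should therefore accept grids showing VLDL, expect occasional small vesicles and call LDL putative. Size exclusion on a 35 nm column eliminates the clutter but depletes LDL too. This argument is qualitative, and comparing purified LDL in buffer and retentate tests it.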